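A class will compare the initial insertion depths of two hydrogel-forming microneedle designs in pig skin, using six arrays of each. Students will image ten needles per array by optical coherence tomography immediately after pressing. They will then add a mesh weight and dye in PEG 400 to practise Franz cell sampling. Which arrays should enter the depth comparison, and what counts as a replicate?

Model answer: A lightly held object is going to be submerged, and it may not stay where it was put. Loosely weighted hydrogel needles can indeed leave the skin unswollen under a liquid reservoir. That produces false zeros in a delivery study, which would call for a grid clamped over a spacer.

To bias a result, though, the movement must precede the measurement. These depths are recorded before any liquid is added, so later lifting cannot change them.

Keep the planned setup and include all twelve arrays, whatever happens during sampling practice. Average the ten depths within each array, since those needles share one pressing. Compare the designs with six replicates each, and report the difference with its confidence interval.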